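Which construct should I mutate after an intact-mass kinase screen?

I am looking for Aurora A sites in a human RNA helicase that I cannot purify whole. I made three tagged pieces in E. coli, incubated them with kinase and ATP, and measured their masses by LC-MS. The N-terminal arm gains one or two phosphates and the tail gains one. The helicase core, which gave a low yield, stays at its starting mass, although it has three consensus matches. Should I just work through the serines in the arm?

Best answer: Keep the core on your list until you have tested smaller pieces of it. A domain made in bacteria can misfold or aggregate so that the kinase cannot reach its sites, while a shorter stretch of the same sequence is an excellent substrate. Mass spectrometry is as vulnerable to this as autoradiography, because the loss happens in the reaction tube. The correct mass tells you nothing about folding. Evidence on how often this happens is thin, so check your own protein as follows.

1. Mark all predicted sites on an alignment of orthologs, including those in the core.
2. For each cluster in or beside the core, make a fragment of roughly 200 residues and one of about 120 nested within it. Cut into the domain if needed, preferably in loops, and leave flanking residues around each site. This step matters most.
3. Record how soluble each construct is.
4. Run the reactions with TPX2 to activate Aurora A, alongside kinase-dead, tag-only and no-substrate controls.
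5. Estimate phosphate per mole of substrate from the peaks spaced 80 Da apart, and subtract background. Advance a region if any fragment covering it is reproducibly modified in a kinase-dependent way.
6. Shorten or shift pieces that remain negative. Set the region aside, provisionally, only when short, soluble versions fail too. Modification by a different kinase would not validate the negative.
7. Mutate conserved sites from every positive region. A flexible arm is easy to phosphorylate, so its strong signal is no reason to rank core sites lower.

Truncation can expose normally buried residues, so confirm each site by alanine substitution or MS/MS and look for it in helicase isolated from cells. Then test alanine and glutamate versions for rescue of a knockout. If both fail, either phosphorylation must cycle or you have damaged the structure. Bear in mind that short pieces can also miss sites that depend on distant docking contacts.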